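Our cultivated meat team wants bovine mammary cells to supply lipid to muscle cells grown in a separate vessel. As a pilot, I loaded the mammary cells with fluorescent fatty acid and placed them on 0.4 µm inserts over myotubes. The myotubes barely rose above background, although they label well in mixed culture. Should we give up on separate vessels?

Your readings count only lipid that crossed the membrane, which may exclude large vesicles and budded fat droplets. Before deciding, repeat the inserts alongside unfiltered conditioned medium. Keep washed, labeled donors in dye-free medium for a day, then centrifuge it for five minutes at 300 × g, preserving floating fat. Once it is confirmed cell-free, feed it fresh to myotubes, with a 0.4 µm filtered portion and the last wash as comparisons. Image after 6 and 24 hours. Uptake from unfiltered medium alone keeps separate vessels feasible and hints at large carriers, which particle imaging would need to confirm.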